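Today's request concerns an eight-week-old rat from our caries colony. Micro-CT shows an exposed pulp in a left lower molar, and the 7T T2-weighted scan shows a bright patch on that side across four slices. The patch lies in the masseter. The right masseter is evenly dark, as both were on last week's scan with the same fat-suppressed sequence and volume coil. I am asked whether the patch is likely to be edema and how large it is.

The usual approach reads high T2 signal as edema, and its flaw is that some tissue is bright when perfectly healthy. That is the trouble with pulp horns in young rats, which glow in sound teeth and under moderate caries alike. If this patch were confined to a horn, I could conclude nothing about early inflammation.

But it is in the masseter. Normal muscle is fairly dark on this sequence, and this animal's other side and earlier scan both bear that out. There is no normal brightness here to mistake for disease, so the ordinary reading applies.

I'll outline the patch on all four slices, add the areas and multiply by the slice spacing to get its volume. For contrast, I'll divide its mean intensity by that of a matching region in the right masseter. My report will describe new signal consistent with muscle edema, possibly related to the diseased molar. Sections can establish whether inflammatory cells are present, if that is wanted. I'll also let the veterinary staff know today.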